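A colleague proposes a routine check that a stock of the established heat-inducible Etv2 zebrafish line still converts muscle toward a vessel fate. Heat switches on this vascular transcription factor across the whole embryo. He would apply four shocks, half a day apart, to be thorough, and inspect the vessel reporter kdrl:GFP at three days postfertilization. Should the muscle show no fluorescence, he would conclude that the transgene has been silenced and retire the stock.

Test the stock with one shock only, given at 24 hours postfertilization for 30 minutes at 38.5°C, followed by a return to 28.5°C. A fully working stock of this line would fail the proposed check. Four inductions 12 hours apart leave its muscle without reporter-positive fibers at three days, even though one induction produces them. The repeated treatment also reduces the reporter in native vessels and causes swelling around the heart, which could make a good stock look still more suspect. The explanation for the missing fibers is not settled, but a blank result on that schedule says nothing about silencing.

His instinct has some basis in cell culture, where several unbroken days of ETV2 turn certain human cells into early vessel cells. There he should weigh a pulse against sustained induction, with and without withdrawal.

For these fish, he should heat siblings lacking the inducible gene alongside the carriers and look for green cells outside native vessels at 48 and 72 hours. Partial conversion is normal. If the once-shocked carriers show it, keep the stock.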